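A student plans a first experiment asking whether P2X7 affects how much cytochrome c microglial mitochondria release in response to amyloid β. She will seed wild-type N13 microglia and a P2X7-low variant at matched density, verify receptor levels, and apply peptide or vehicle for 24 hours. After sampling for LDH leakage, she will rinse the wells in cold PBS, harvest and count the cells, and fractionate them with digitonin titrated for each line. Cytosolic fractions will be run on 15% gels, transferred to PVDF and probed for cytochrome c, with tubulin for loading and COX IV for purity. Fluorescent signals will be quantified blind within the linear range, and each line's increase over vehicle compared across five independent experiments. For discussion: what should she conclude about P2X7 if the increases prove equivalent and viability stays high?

I want to follow the cytochrome c from the mitochondrion to the blot, because the question concerns how much is released, whereas the measurement shows how much remains in the cytosol of rinsed cells after 24 hours.

Digitonin could itself damage mitochondria, and COX IV, being embedded in the inner membrane, would not reveal outer membrane leakage. However, she titrates each line and compares it with its own vehicle control, so this worries me little. A 15% gel and PVDF suit a 12 kDa protein, and verifying receptor levels addresses drift in the variant. Selective loss of dying cells could hide a difference, but high viability and similar cell counts would make that unlikely.

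The step I cannot dismiss is discarding the medium. P2X7 activation promotes vesicle shedding and unconventional secretion from living microglia, so the receptor could affect both entry of cytochrome c into the cytosol and its exit from the cell. Wild-type cells might release more from their mitochondria and export the excess, leaving the same cytosolic increase as the variant. I would not expect cytochrome c to pass through the receptor's pore, but vesicles could carry it. Low LDH leakage does not exclude this, since export need not involve lysis, and enzyme enclosed in vesicles can escape the assay. Tubulin normalisation would not reveal the loss either.

I would therefore have her conclude only that the two lines retain similar increases in cytosolic cytochrome c at 24 hours. Calling release independent of P2X7 risks a false negative. I am confident about that limit, though unsure how much export occurs here. My one change is to keep the medium, clear it of cells at low speed, and measure its cytochrome c by a sensitive immunoassay with detergent to open vesicles. She can then compare cytosolic plus extracellular amounts per cell. If those totals also match, a large effect of P2X7 becomes unlikely, although residual receptor in the variant could still suffice.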